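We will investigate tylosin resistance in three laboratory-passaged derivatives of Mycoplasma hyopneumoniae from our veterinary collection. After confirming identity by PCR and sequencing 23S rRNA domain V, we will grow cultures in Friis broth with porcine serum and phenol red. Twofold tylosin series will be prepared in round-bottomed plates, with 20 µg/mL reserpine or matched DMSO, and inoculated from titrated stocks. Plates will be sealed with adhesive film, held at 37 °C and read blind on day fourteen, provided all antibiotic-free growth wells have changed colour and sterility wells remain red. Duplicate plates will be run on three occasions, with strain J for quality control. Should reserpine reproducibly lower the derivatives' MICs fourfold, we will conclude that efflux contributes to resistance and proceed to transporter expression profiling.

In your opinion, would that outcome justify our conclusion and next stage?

Phenol red reports accumulated acid, so a red well means only that the culture has not metabolised enough to shift the pH by the reading day. Blocking tylosin export could produce that result, but so could anything that further slows an already partly inhibited culture.

Several alternatives are adequately covered. Matched DMSO accounts for the solvent, sealing limits evaporation and gas exchange, and sterility wells reveal spontaneous acidification. Serum may bind reserpine, but that would tend to conceal an effect. Tylosin decay should be similar in both arms. A domain V mutation would not exclude efflux, since the mechanisms can coexist.

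The serious risk is a direct effect of reserpine. At 20 µg/mL, roughly 33 micromolar, this lipophilic compound could disturb the membrane or energy metabolism of a wall-less, sterol-dependent organism. The antibiotic-free wells appear to cover this, but even those containing reserpine need only change colour by day fourteen. A well that turns on day five and one that turns on day ten both pass. Near the MIC, where tylosin already delays acidification, the same slowing could leave two more dilutions red. A reproducible fourfold shift could therefore appear with no tylosin pump at all. Strain J, used only for quality control, does not resolve this, and expression profiling would not either, because passage can alter transporter expression for unrelated reasons.

That outcome alone would carry a substantial risk of mistaking impaired growth for efflux inhibition. The gap is fairly certain, although whether reserpine actually slows these cultures is unknown. Two changes should precede profiling. First, read the plates daily, comparing time to colour change in reserpine-only and DMSO-only wells and scoring each arm when its own growth control turns. Second, run the same comparison on the susceptible parents, or strain J if they are unavailable. A shift that persists without appreciable growth delay and is clearly larger in the derivatives would make efflux plausible enough to justify profiling.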